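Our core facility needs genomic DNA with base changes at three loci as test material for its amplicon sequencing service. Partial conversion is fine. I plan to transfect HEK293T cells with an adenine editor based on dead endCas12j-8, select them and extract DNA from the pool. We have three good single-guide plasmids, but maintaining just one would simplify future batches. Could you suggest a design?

One short cassette will do. Clone your three spacers downstream of a single U6 promoter, giving each its own preceding direct repeat. Expect a partly edited pool with changes at all three loci, which suits your purpose.

The enzyme's biochemistry would steer you toward something more elaborate. Outside cells, Cas12j releases guides from an array using RuvC, the very site inactivated in your editor. Even so, in transfected HEK293T cells the array functions with no tRNAs or ribozymes, and adding them would complicate a plasmid you want to keep simple.

For the first batch, prepare one pool with the cassette and another with your three existing plasmids mixed. Use equal editor DNA and equal total guide DNA, then run both through your service. If a target base reads consistently lower with the cassette, you are paying for the convenience at that locus.

The version known to give roughly the same editing as separate guides carries one HDV ribozyme at its end, while that equivalence isn't established for the bare version. As partial conversion meets your needs, proceed with the bare cassette.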